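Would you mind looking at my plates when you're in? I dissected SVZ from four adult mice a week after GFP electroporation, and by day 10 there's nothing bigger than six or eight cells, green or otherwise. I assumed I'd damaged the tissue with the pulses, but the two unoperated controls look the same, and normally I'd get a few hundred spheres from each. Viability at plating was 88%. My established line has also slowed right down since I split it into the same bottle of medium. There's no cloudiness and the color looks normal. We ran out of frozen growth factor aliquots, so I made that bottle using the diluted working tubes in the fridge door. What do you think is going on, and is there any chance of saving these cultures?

My bet is that the growth factors have gone off, since the controls and your established line share that bottle. Dilute EGF and especially FGF2 lose activity in the fridge and stick to plastic. A missed or bad B27 addition comes next.

They may well recover. Borrow or reconstitute fresh factors today and make new medium with 20 ng/mL each. Spin the clusters down gently, replate without dissociating, and replenish factors every two to three days.

To confirm, split your line into old medium, old medium plus fresh factors, and entirely new medium. If only the last recovers within three or four days, blame the base or supplement.

Give the primaries a week, but repeat any sphere counts, since rescued cultures will be biased. Freeze new single-use aliquots with 0.1% BSA.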